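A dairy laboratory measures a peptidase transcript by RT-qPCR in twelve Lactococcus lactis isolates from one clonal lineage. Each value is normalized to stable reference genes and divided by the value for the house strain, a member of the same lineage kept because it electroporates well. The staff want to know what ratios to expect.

Suppose a restriction-modification system blocks incoming DNA, and its methylation multiplies transcription by F. Carriers express FB, and noncarriers express B. Choosing for easy electroporation favors noncarriers, making the denominator B. At prevalence p, expect 12p ratios near F, although clonality suggests one. Thus about 90% of CC17 group B streptococci, carrying SagCOH1II, should exceed the noncarrier BM110 in nanR expression. For this peptidase, F could be above, below or equal to one. Screen all strains for active systems, then measure F between carriers and noncarriers before calling the house strain typical.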